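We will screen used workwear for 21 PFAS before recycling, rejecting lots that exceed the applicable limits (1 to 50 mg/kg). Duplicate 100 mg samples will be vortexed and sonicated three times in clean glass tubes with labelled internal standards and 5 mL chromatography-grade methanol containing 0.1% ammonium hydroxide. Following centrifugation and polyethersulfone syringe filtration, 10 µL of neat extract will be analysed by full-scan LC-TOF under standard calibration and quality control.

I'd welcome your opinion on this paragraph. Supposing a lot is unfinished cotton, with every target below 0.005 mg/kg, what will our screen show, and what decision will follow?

The TOF responds to ions of a given mass and retention time, whatever their source, so it helps to convert your limits into extract concentrations. At 0.005 mg/kg, a 100 mg sample holds 0.5 ng of a target. That gives 0.1 ng/mL in 5 mL, or about 0.03 ng/mL if you pool three 5 mL portions. Your lowest limit, 1 mg/kg, corresponds to 20 or about 7 ng/mL, which is 200 times higher.

PFAS from solvent, filters or instrument tubing could give the same signals as PFAS from the cloth, and might account for any small peaks you see. To fail this lot, however, the background would have to supply the equivalent of about 100 ng of one target per sample. With clean glass, polyethersulfone filters and no evaporation step, I would roughly expect a nanogram or less. Contamination large enough to change the decision should be obvious in your procedural blanks.

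Cotton waxes, detergent residues and skin oils will also enter the extract and could mimic or suppress a target. Accurate mass and retention time generally separate these hydrogen-rich compounds from highly fluorinated ones, while the labelled standards reveal and largely correct suppression. Neither effect is likely to bridge a 200-fold margin.

Your screen should therefore show normal internal-standard signals, with the 21 targets undetected or present as traces near the blank or quantification limit. The lot will pass and go on to recycling. Report unquantifiable targets as below your validated reporting limits, without describing the lot as PFAS-free. In the paragraph itself, I would just clarify whether 5 mL is the total volume or the volume per extraction.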